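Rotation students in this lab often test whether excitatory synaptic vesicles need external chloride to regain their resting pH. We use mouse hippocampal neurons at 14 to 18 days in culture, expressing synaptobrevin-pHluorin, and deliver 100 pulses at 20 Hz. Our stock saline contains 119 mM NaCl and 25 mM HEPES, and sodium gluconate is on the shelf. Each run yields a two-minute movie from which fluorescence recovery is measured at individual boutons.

Most newcomers swap NaCl for gluconate, leave HEPES alone and read the resulting plateau as a chloride requirement. However, low chloride makes the endpoint depend on trapped buffer, possibly because proton pumping stalls without chloride-supported glutamate entry. That explanation is unproven and the evidence is narrow, so rely on these controls.

1. Prepare chloride, gluconate and methanesulfonate salines, each at 5 and 25 mM HEPES. This step matters most, because reducing HEPES or using non-buffering methanesulfonate can restore full recovery without restoring chloride. Do not use iodide, which permeates many chloride pathways.

2. Label with a luminal VGAT antibody and analyse positive boutons apart, because inhibitory vesicles need not follow the same rules.

3. Change the bath only shortly before acquisition, because long exposure alters the cytosol.

4. Set baseline to 0 and the last stimulus frame to 1, since substitutes lower the amplitude. Fit an exponential with an unconstrained plateau, P, so that speed and extent are estimated separately.

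5. In separate runs, apply MES saline at pH 5.25 rapidly after the last pulse and image at around 5 Hz. Fit the unquenched signal, whose decay reports acidification of vesicles already retrieved. Expect a control time constant of roughly 5 seconds at room temperature. Repeat without stimulation to measure background and perfusion speed.

6. Estimate pH only for an internal plateau, because stranded surface protein also fluoresces. Use f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))) and q = f(5.6) + P × [f(7.3) − f(5.6)], giving pH = 7.09 − log10(1/q − 1)/1.35. Thus P = 0.1 means about pH 6.3. Surviving an acid wash establishes location but not cause.

7. Credit chloride only with effects common to every substituted saline. Expect slower acidification to pass this test and the plateau to vary with buffering. A plateau that never disappears calls for checks of retrieval, free calcium and an actual chloride requirement.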